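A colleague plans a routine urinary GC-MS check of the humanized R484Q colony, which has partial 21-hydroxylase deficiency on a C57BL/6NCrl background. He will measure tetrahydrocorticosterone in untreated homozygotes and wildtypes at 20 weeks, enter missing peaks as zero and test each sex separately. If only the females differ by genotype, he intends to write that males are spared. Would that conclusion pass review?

Healthy males of this line can have no detectable urinary tetrahydrocorticosterone. His male comparison could therefore be zeros against zeros, which says nothing about being spared.

He should inspect the wildtype male chromatograms and, if the peak is absent, drop that analyte for males. A triply hydroxylated tetrahydroprogesterone, whose exact structure remains tentative, is elevated in mutants of both sexes. He should withhold the claim, normalize that peak to creatinine and make it his main comparison within each sex, retaining tetrahydrocorticosterone as additional evidence in females.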